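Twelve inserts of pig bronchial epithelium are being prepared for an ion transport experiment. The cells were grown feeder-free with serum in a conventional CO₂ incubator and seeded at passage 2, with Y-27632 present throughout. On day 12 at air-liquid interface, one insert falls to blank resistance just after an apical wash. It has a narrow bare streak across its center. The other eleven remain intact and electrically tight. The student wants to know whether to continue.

**How do these resistance readings arise?**

The meter passes a small current across the insert, and a continuous epithelium with tight junctions impedes it. Subtract the ohms of a cell-free insert from the sample ohms, then multiply by membrane area to obtain Ω·cm². Even a small tear lets current bypass the cells and sharply lowers the value.

**Could the expansion conditions explain this loss?**

They would be a strong suspect after about 30 feeder-free passages at ambient oxygen. Such cells appear normal in flasks, then almost always round up and detach within roughly two weeks at the interface. Long expansions therefore call for 2% O₂. These cells, however, were seeded at passage 2 with Y-27632, when expansion oxygen matters little.

**What should the student do next?**

The student should accept the ordinary explanation that a pipette tip probably scratched the sheet during washing. The damaged insert should be recorded and excluded, and tips kept clear of the remaining membranes. The other eleven can finish differentiating in the same incubator and be used as planned.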